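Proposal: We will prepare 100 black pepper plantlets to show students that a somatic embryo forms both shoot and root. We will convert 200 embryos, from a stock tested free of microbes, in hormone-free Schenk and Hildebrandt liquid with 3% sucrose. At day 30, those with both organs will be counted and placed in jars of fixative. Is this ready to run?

Review: Hidden bacteria are the familiar concern in pepper cultures, but your stock is already screened.

I paused over judging success by appearance, which flatters any process that has a harder stage still to come. Parasite cysts in a mosquito's gut, for instance, overstate infectiousness in the heat because many infections never reach the salivary glands.

For pepper, that harder stage is soil. Conversion on 3% sucrose gives weak taproots and only about half survive hardening, even after rooting on charcoal, whereas 3% glucose gives thick taproots and almost no losses on direct potting.

Your plantlets, however, go from flask to fixative. Nothing further is required of them, and a visible shoot and root are the very product you want. Roughly four in five embryos convert on sucrose, which comfortably covers your 100 specimens. Keep the medium, count at day 30, and proceed as written.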